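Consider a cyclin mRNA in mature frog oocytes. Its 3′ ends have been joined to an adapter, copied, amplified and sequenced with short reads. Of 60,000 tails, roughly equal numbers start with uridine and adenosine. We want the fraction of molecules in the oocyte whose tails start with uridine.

Let that fraction be p, and let such tails be recovered w times as efficiently as others. Ignoring miscalls and trimming errors, the observed fraction is f = wp/(wp + 1 − p). One half could therefore mean p = 1/2 with w = 1, or p = 1/20 with w = 19. Neither depth nor reanalysis reveals w. We need a different preparation, so sequence ribodepleted RNA from matching oocytes and divide uridine counts by junction-read coverage at each early tail position. Interpret the enrichment only if its size and location agree.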